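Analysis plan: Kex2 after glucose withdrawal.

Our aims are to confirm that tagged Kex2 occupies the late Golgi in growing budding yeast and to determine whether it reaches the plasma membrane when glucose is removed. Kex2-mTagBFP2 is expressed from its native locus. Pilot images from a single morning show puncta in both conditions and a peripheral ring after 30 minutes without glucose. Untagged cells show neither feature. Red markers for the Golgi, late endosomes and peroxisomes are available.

The ring has been seen only with mTagBFP2, a tag that gives many internal yeast proteins spurious plasma membrane fluorescence. Because that signal varies between experiments with the same construct, the pilot cannot attribute it to glucose withdrawal. Untagged cells address only autofluorescence, a surface marker would confirm only position, and switching termini would retain the suspect tag.

1. We will construct Kex2-GFP with an identical promoter, linker, terminus and copy number. The relocalization claim rests on this strain.
2. We will image both fusions side by side, with and without glucose, on at least three separate days, and tabulate the fraction of ringed cells for each day. An unrelated mTagBFP2 fusion will be included, although its lack of rings would not clear ours.
3. We will report relocalization only if rings reproducibly follow withdrawal with GFP too. Rings exclusive to mTagBFP2 will be reported as a probable tag artifact. Interim reports will flag the ring as suspect and draw no trafficking conclusion.
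4. We will validate the puncta separately, since they may be sound even if the ring is false. We will compare them with late Golgi and other punctate markers in about 30 cells in each of three replicates. Puncta count as colocalized when they share a z-section and overlap by more than half their area.
5. We will divide colocalized puncta by total puncta in each channel, relying on the channel with fewer puncta when brightness differs. Our targets are above 44% for the late Golgi and below about 5% for other organelles. Late Golgi and early endosomes will count as one compartment.

The concern about mTagBFP2 rests on qualitative evidence from log-phase cells at 30 °C. Its cause is unknown and starvation is untested, so this ring may be real. GFP can also disturb localization, which is why agreement between tags carries more weight than either alone.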